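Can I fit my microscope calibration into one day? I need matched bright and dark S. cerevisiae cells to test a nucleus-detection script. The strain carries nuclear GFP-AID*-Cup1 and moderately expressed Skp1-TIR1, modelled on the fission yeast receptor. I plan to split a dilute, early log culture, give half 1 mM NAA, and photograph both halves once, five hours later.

A schedule built around a tool from another species can go wrong if the tool works more slowly in its new host. Yours does, for unknown reasons. Despite the expected help with ligase assembly, the fusion needs about two hours to clear nuclear reporter in budding yeast, compared with about 20 minutes for plain TIR1.

That delay matters only if you measure the rate or sample before clearance. You will take one set of pictures about three hours after even the slower receptor has finished. The fusion also preserves the untreated signal, which suits your bright sample. Keep the strain, add NAA in the morning, and photograph in the afternoon.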